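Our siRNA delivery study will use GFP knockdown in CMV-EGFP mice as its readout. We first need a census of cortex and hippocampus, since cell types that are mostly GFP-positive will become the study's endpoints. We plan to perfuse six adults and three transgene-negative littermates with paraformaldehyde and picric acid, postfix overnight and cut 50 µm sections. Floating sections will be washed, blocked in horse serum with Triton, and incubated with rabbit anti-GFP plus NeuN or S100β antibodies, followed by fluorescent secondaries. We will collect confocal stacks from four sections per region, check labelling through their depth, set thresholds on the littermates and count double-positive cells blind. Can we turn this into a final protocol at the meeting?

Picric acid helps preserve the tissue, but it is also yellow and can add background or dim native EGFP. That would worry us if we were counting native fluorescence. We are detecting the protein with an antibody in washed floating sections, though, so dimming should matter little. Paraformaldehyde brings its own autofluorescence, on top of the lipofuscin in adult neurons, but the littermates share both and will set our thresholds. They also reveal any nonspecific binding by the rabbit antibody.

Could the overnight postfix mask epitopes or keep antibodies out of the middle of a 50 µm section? Either could happen, so would our checks reveal both? Poor penetration leaves a dim centre, but masking could weaken staining evenly at every depth, and the littermates have no GFP to lose. Neither check would catch it. Which cells suffer cannot be worked out beforehand and has had to be tested experimentally in this tissue. Neurons can look bright while expressing astrocytes stain faintly until the sections are heated. The evidence is thin and qualitative, and masking is only the likely cause, but we could wrongly discard astrocytes as an endpoint.

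We should finalise the protocol with a paired retrieval comparison. Before blocking, we will heat adjacent sections from each animal, littermates included, in 0.1 M Tris at pH 8.0 with 50 mM glycine at 80°C for 15 minutes. We will image heated and unheated sets identically, with thresholds from matching negatives. If heating raises the GFP-positive share of S100β cells while negatives stay blank and markers survive, we will choose our endpoints from the heated sections.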